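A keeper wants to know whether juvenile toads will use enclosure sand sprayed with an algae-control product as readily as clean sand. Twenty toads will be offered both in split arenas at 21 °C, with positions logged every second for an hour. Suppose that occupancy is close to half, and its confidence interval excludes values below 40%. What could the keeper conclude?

A brief trial is being used to predict long-term behaviour. Whenever a response builds gradually, early measurement understates it. Aged rat brain slices, for example, seem deficient at weakening their synapses a few hours after cutting, but largely catch up later.

Here the delayed response would be settling on clean sand. With some pesticides, toads look neutral initially yet spend only about a fifth of a full day on the treated side. If this product acts similarly, the keeper could furnish enclosures with sand that the animals shun.

The result is therefore inconclusive. The 40% limit describes only the hour observed, however many positions were logged. The keeper should repeat the test for about 24 hours, using infrared at night and scoring every 15 minutes, and judge preference only after confirming that toads visited both sides and cumulative occupancy has stabilized.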